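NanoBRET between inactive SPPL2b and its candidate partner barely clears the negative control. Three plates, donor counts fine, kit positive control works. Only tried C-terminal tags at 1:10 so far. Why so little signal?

My best bet is that your tags are on opposite sides of the membrane. The C terminus of SPPL2b is cytosolic, but if the partner is a type II protein, like its typical substrates, that C terminus is luminal or extracellular. You would get normal donor counts and almost no transfer even with good binding. Check the partner's topology and, if it is type II, move its tag to the N terminus while keeping SPPL2b tagged at the C terminus.

Next most likely is too little acceptor per donor, since a 1:10 DNA ratio doesn't guarantee that protein ratio. Confirm full-length HaloTag fusion by blot or fluorescent ligand, then try 1:1, 1:10, 1:100 and 1:1000 by reducing donor DNA, keeping total DNA constant. Unpaired donor dilutes the signal, so less is often better. Swap which protein carries NanoLuc too, and if both tags were already cytosolic, try a flexible linker of 10 to 15 residues.

The proteins may also not be meeting. SPPL2b largely reaches the cell surface, so image both fusions to see whether one is stuck in the ER. If your candidate is a substrate with a bulky ectodomain, it may need shedding first, and a version trimmed to a short stub should engage better.

For the next plate, test both donor and acceptor assignments with cytosolic tags across those ratios. Use 100 nM 618 ligand, subtract the ratios from no-ligand wells, and read within ten minutes of adding substrate. Include an N-terminally tagged known substrate, such as the TNF or Bri2 N-terminal fragment, because the kit control only validates reagents and reader. Your negative should be an unrelated membrane protein in the same compartment at similar expression, since crowding alone produces BRET.

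A saturating curve that untagged partner competes down is convincing even when small. If the known substrate works and your candidate stays flat, try co-IP in CHAPSO or digitonin before dropping it. If your inactive SPPL2b is an aspartate mutant, include wild type or a PAL-motif mutant confirmed to be inactive at that stage, since an uncleaved partner may need the catalytic aspartates to bind.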